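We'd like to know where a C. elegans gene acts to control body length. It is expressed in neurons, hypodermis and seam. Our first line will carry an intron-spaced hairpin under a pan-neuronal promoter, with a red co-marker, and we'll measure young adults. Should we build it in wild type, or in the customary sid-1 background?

You are choosing a background on the expectation that a local treatment will travel. That expectation can waste effort, because some sources leave even their neighbours visibly unaffected. A hypodermal dpy-7syn1 hairpin can spare seam GFP despite intact transport, for unknown reasons, although findings on spread vary and anyone using that driver should check with reporters.

Such a shortcut needs a source whose silencing stays local. Yours is neurons, and neuronal hairpins can silence many tissues, including the seam. In wild type, short worms could reflect epidermal knockdown that you would wrongly credit to the nervous system. Build the line in the sid-1 mutant as usual, and compare carriers with their non-carrier siblings.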